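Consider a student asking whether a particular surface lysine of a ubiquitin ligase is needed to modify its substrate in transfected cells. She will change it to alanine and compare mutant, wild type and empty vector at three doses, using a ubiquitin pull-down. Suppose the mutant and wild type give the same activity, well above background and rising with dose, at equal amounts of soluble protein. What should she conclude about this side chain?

A hasty reader might withhold judgement until the surrounding domain had been deleted. That would spend time on a question the student has not asked.

Deletion matters when a point mutant fails and the failure is taken to mean that a whole domain is required. Overexpressed DTX2 in HEK293T cells shows the danger. Its W24A/W114A mutant does not induce monoubiquitylation of a tankyrase fragment, yet a protein lacking both WWE domains does. In such a case, one removes only the domain and compares activity at matched soluble levels.

Here the mutant works, so there is no failure to misinterpret. The lysine side chain is gone and the reaction continues. Equal protein levels exclude compensation by extra ligase, and the rise with dose shows that the assay has not simply reached its ceiling. Her claim also concerns just that side chain in that assay.

The ordinary analysis is therefore correct. She should subtract the empty-vector signal, plot activity against soluble ligase for both proteins, and report that the lysine side chain is not needed for this modification, with no further construct.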